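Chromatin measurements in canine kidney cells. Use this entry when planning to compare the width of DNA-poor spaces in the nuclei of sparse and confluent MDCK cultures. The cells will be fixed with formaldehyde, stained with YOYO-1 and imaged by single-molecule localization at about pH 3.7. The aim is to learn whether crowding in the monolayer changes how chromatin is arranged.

1. Acidify slowly by sealing cells for three to five hours in fresh PBS, 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. Fixed human nuclei plunged into acidified water lose about 40% of their volume.
2. Check preservation, since the benefit is established for HeLa at confocal resolution. Compare volume and EdU focus spacing in confocal stacks of the same nuclei, in PBS and after acidification.
3. Allow for detecting a tenth fewer foci, which inflates spacing and can mask contraction. Proceed with the comparison once both measures support preservation.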